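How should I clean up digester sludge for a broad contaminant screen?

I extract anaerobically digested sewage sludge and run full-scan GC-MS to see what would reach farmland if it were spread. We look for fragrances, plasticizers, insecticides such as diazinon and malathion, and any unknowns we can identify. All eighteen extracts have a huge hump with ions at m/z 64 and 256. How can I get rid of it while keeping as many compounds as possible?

Most people would recognize elemental sulfur, read in EPA Method 3660B that copper can degrade certain pesticides, and reach for tetrabutylammonium (TBA) sulfite. That warning concerns fine powder, however. With coarse, well-rinsed granules, expect about 85–90% recovery from solvent, even for diazinon, malathion, ethion and heptachlor. TBA sulfite takes more work and can lose around half of some compounds, so I would start with granules.

Their smaller surface area probably explains their mildness, but rinsing and cold may contribute, so keep every step.

1. Buy high-purity copper granules of 10–40 mesh, about 0.4–2 mm. This is the key choice.
2. Activate them in concentrated hydrochloric acid. Wash three times with ultrapure water, three times with methanol and finally three times with dichloromethane.
3. Add roughly half a teaspoon at a time to the extract until new copper stops discoloring.
4. Leave it in the fridge overnight, adding more if further discoloration appears.
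5. Test your analytes in triplicate, because an occasional compound recovers poorly even with granules. Add internal standard after cleanup and divide each analyte response by its response. Percentage recovery is 100 × treated ratio / untreated ratio.
6. Run a treated blank, since either cleanup can introduce phthalates and adipates.
7. Check recovery in a spiked sludge extract, subtracting the native amount, and confirm that the hump at m/z 64 and 256 is gone.

If those pesticides come back well below 80%, look at particle size, leftover acid and copper dose before giving up. If you also try TBA sulfite, compare the 10th percentiles of recovery, as medians can conceal a badly recovered minority.

The evidence is thin, covering only isooctane solutions near 1 ng/µL. It does not establish complete sulfur removal or performance with heat, longer contact, other solvents, much lower levels or sludge itself, so step 7 is essential.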